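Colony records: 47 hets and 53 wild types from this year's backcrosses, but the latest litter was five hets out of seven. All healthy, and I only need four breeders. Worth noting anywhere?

No, just log the litter as usual. Five or more hets out of seven turns up in about 23% of litters that size, and 47 to 53 fits the expected 1:1. Pick your four breeders and carry on.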